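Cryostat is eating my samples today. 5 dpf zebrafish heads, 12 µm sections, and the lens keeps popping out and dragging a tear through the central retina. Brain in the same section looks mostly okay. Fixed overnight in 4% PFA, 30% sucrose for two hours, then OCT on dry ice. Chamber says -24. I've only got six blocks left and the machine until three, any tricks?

Try cutting warmer with a fresh blade. The lens is much harder than the surrounding tissue, and at -24 it tends to catch on the edge and get pushed through the retina. Set the chamber, and the specimen head if it's separately cooled, to about -18 to -20 and give the blocks 15 to 20 minutes to equilibrate. Meanwhile, tighten the blade and chuck clamps and clean the anti-roll plate.

Use the block you've already started for testing. Cut slowly and steadily through the eye, moving to unused blade just before you reach the lens. If it still pops, try 16 to 20 µm, which gives it more support. Rotate the chuck so the blade meets the retina first and the lens last, so a loose lens gets pushed out into the OCT. In transverse sections, that means favouring one eye. If sections start wrinkling or sticking, go back down a couple of degrees.

The other likely contributor is the short sucrose step, since two hours can leave the eye poorly protected. For a quick check, warm the block face with a gloved thumb for a couple of seconds, with the wheel locked and blade guarded, then cut. If the next section or two improve, temperature is the main problem. If the eye stays crumbly or has a gap around it, suspect infiltration. Adhesive sectioning tape can hold it together if anyone nearby has some. Otherwise, collect the sections on either side of the lens, which may give you enough retina.

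If two blocks fail, save the other four for re-embedding, which fixed tissue usually tolerates. Thaw them in 30% sucrose in PBS, rinse off the OCT, and leave the heads in fresh sucrose overnight at 4°C. Give them 30 to 60 minutes each in 1:1 sucrose and OCT, then pure OCT, before freezing. Dry today's good sections on charged slides for at least an hour so the lenses stay on during staining.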